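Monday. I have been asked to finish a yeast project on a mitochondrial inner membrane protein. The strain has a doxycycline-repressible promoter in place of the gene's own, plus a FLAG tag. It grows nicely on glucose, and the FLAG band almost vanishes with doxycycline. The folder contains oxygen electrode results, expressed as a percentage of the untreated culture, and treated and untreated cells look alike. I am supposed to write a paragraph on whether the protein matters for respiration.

What does 100% stand for here? It is a strain with a foreign promoter and a tagged protein, and either change could have reduced respiration before doxycycline was added. Dividing one culture by the other would erase that loss. Good growth does not reassure me, since yeast can ferment glucose. Above all, I need the unmodified parent in the electrode chamber.

1. I will grow the parent and the engineered strain, each with and without doxycycline, to the same phase in the same medium, free of selection drugs.

2. I will keep the rates in absolute units, as oxygen consumed per minute per cell, using independent cultures as replicates.

3. I will first calculate B, the untreated engineered rate divided by the untreated parental rate. Next comes W, the treated engineered rate divided by the untreated engineered rate. Their product is the share of normal respiration left, as long as doxycycline does nothing to the parent. All three need confidence intervals.

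4. I will blot both strains with an antibody to the protein itself. FLAG cannot tell me the normal level, because the parent has no tag.

5. I will read the ratios together. A B near one validates the existing comparison, although a flat W would still leave open whether the leftover protein suffices or the protein is redundant or uninvolved. A low B with a flat W means both cultures respire poorly.

6. If B is low, I will try independent transformants, a tag-only strain and a range of expression levels. Failure to restore respiration would not settle the cause.

7. If W stays flat, I will delete the gene, inducibly if necessary, and check whether any paralogue has been turned up.

For now, my paragraph can say only that doxycycline caused no detectable change within this strain.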